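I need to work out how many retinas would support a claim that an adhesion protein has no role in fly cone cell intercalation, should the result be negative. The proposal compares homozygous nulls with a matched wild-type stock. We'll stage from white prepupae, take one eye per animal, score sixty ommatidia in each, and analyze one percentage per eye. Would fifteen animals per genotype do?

Pseudoreplication is already dealt with, because each animal contributes one number. But both groups consist of cells that match their neighbors. Where an outcome rests on inequalities of adhesion, as junction exchange probably can, shifting all cells together may produce no effect to detect. More homozygotes would then only tighten the interval around zero and make a mistaken "no role" more convincing.

That claim needs mosaics, because loss from particular cells can disrupt an exchange that survives loss from all. I'll budget for small, marked clones of the same allele, classified by whether one or both cells are mutant among the cone cells parting, the cone cells meeting, and the primary pigment cells outside them. Each class will be compared with internal wild-type clusters and with homozygotes. A pilot should show how often each arises, and I'll set the number of animals so that even the rarest class gets a usable estimate of its defect rate.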